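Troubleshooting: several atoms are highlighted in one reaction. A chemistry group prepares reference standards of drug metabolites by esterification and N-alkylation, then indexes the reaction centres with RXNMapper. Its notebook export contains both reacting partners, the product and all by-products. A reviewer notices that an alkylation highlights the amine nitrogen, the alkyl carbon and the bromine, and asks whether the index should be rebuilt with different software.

A hasty diagnosis would call the extra highlights mapping errors and discard a sound index. Forming the carbon–nitrogen bond and breaking the carbon–bromine bond changes the bonding of exactly those three heavy atoms.

Spurious highlights are a real concern when a record contains only a substrate and its metabolite. With no donor listed, RXNMapper can assign existing atoms to the added group. This probably explains why maximum common substructure alignment and LocalMapper label such records more exactly.

Here the export supplies both partners and the by-products. Every product atom has a source, and the fact that the products are metabolite standards changes nothing. The ranking for incomplete records should not be carried over to balanced syntheses.

Keep RXNMapper and continue mapping the full equations. For the queried entry, confirm that the new alkyl group traces to the alkyl bromide and that the rest of the amine maps onto itself. If so, close the query. Continue routine spot checks, correcting individual entries where the listed bond changes disagree with the known chemistry.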